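After a few weeks with the growth factor IL-3, mouse marrow cultures fill with mast cells. These take up staining antibodies regardless of specificity, probably via their granules. A control with the antibodies left out hides this, whereas irrelevant antibodies expose it.

In ubiquitin assays with truncated HUWE1 ligase, a carrier protein unable to carry ubiquitin can still promote product formation. Leaving it out therefore makes it look catalytic. In both, an empty control confuses being present with acting specifically.

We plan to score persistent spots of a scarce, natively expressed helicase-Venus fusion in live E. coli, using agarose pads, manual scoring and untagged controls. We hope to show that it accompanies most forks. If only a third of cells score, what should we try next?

Before chasing the other two thirds, note that our control is empty too. Venus, like the antibody, can give signal without specific binding: unfused, it can form immobile, fork-like foci in about 30% of cells. We might be optimising background. Not all groups see this, so test it here.

1. Express Venus alone from the helicase's transcription and translation signals. Accept only a reproducible excess over it.
2. Image washed stationary-phase cells, confirming that they aren't growing. Fork-dependent foci should decline.
3. Establish sensitivity with three-copy DnaX and single-copy HolA.
4. Without an excess, report no binding detected at that limit. The raw third is not a minimum estimate of binding.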